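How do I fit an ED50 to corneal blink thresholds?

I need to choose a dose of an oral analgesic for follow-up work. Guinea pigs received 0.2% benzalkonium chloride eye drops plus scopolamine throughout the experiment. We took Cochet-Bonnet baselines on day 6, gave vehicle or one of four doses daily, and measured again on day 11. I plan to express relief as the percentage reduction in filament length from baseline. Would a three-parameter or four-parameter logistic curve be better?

Neither curve will give you an analgesic ED50 from those dates. Around day 10, this induction leaves corneas acutely injured and almost unresponsive, so filament lengths can fall without any drug. Subtracting vehicle values will not help, because there is no established hypersensitivity to relieve. That develops by about day 21, even with the exposure unchanged.

Repeat the experiment with saline controls, veterinary oversight and stopping rules for ulcers. Take baselines on day 21, and allocate doses randomly once sensitivity exceeds control levels, edema and ulcers have mostly subsided, and dry eye persists. Dose on days 22–35 while maintaining both inducing agents.

Using filament lengths from the same day, calculate:

Percent reversal = 100 × (vehicle mean − treated value)/(vehicle mean − saline control mean).

Fit that against dose, with one value per animal. Same-day comparisons matter because vehicle animals tend to drift toward the 60 mm ceiling. Do not count shorter lengths as relief when the cornea has worsened.

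Support for day 21 is limited to one laboratory, so confirm readiness by slit lamp and filament.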